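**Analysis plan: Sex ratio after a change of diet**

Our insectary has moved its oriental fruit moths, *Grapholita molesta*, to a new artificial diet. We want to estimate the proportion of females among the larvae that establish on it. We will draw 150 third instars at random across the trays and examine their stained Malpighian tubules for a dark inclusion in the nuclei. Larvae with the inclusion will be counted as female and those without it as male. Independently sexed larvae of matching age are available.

The inclusion arises when tubule cells copy their chromosomes repeatedly without dividing. In females, the accumulated W chromosomes form a compact body called sex chromatin. Males have no W and form no such body.

The body does not always keep pace with the nucleus. It is relatively small in fifth-instar *G. molesta* and fragmented in adults, and in fifth-instar *Lobesia botrana* it may be missing altogether. Negatives from late larvae can therefore need confirmation from the gonads. Our sample consists of third instars, in which the body is clear, so ordinary presence-or-absence scoring is appropriate.

1. **Preparation.** We will dissect out each larva's tubules, fix them briefly in Carnoy fixative and stain them with 1.5% lactic acetic orcein. Each animal will have its own coded slide.
2. **Controls.** Known third-instar females and males will accompany each staining batch as the routine check that females show the body and males do not.
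3. **Reading.** We will inspect many oval nuclei per larva. A consistent body will be recorded as female, whatever its size. Its absence from a well-stained preparation will be recorded as male.
4. **Failed slides.** Larvae with damaged or unreadable preparations will be listed as undetermined and kept in the total.
5. **Estimation.** With F females among N larvae, we will report F/N and a 95% binomial confidence interval. If U larvae are undetermined, we will state that the sample fraction lies between F/N and (F+U)/N.
6. **Interpretation.** The estimate will describe larvae reaching the third instar on this diet. Scoring quality will be judged from the controls, since a ratio near 1:1 does not show that individuals were sexed correctly.

We plan no adjustment for missed females and no additional rearing to pupation, because neither is needed at this stage.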